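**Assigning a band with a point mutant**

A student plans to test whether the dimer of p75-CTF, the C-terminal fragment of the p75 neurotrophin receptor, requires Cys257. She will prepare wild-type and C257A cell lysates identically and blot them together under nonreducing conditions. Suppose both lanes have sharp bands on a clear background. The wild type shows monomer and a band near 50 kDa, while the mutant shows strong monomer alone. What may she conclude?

Unreduced p75-CTF in cell lysates can smear and show little monomer. Such lanes call for starting with 1% β-mercaptoethanol, which appears to clear them while sparing dimer, and checking the dimer against a reductant-free aliquot.

These lanes, however, are clean. The wild-type sample demonstrates that the preparation preserves dimer, and the strong C257A monomer shows that the mutant was expressed and detected. Since both were handled alike, the ordinary reading holds. She should keep her buffer and assign the band as the Cys257-dependent dimer.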